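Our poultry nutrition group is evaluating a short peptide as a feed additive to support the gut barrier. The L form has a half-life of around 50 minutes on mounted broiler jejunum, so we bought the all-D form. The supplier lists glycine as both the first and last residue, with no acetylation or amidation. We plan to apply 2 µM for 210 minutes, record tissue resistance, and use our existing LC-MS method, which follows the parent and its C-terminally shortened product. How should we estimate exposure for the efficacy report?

The two uncapped glycines on your supplier's sheet are what matter most. There is no such thing as D-glycine, so your new peptide has the same end residues as the old one, and enzymes on the villi may keep removing them despite the D interior. Reporting 2 µM throughout could overstate the final concentration about fourfold.

Start with a modest gain in stability, from 50 minutes to about 100. The share still intact at time t after dosing is 2^(−t/half-life), which comes to about 23% at 210 minutes, or a little under 0.5 µM. Allow for the half-life being half or twice that estimate, which would leave anywhere from about 5% to 50%.

Build your curve from 20 nM to around 2.5 µM, and confirm that the lowest level can still be quantified after dilution in stop solution.

Then widen the LC-MS method. Add the product lacking the N-terminal glycine and the one lacking both glycines. The preferred cut can switch ends in the D form, so a weak signal in your current fragment channel could falsely reassure you.

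Before the efficacy work, collect bath samples at 0, 20, 45, 90, 150 and 210 minutes. This check is essential because the twofold rule has little data behind it, results differ among labs, and it may not carry over to chickens. Plot the natural log of parent concentration against time, see whether it is linear, and if so calculate the half-life as −0.693/slope. Look for fragments accumulating too, as absorption and surface binding also lower the parent. Use the measured curve to describe exposure in your report.

Lastly, apply the main fragments together with the parent in your resistance assay. Fragments can oppose a parent peptide's effect when present in large excess, but whether they matter at naturally formed levels is uncertain. Include the proportions you actually find in the bath.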